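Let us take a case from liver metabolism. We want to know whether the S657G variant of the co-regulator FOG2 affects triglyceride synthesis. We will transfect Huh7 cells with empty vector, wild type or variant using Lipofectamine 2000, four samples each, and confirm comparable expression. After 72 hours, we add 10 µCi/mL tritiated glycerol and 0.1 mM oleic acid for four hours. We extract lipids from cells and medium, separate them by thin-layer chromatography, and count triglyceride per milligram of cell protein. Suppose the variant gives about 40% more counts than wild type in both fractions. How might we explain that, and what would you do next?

We first ask where the label has gone. If the variant merely impaired secretion, counts would rise in the cells and fall in the medium. Both rise, so there is more newly labelled triglyceride overall, with a similar proportion exported. Comparable expression and normalisation to protein make construct dose and cell number unlikely explanations. Slower breakdown could contribute, but a four-hour pulse with added oleate mainly reports synthesis.

Because FOG2 regulates transcription, 72 hours gives it time to alter the enzymes that take glycerol and fatty acids into triglyceride. Our empty-vector samples help us interpret the change. If wild type lowers labelling and the variant lowers it less, we suspect weakened repression. If the variant raises it above both, we suspect increased or new activity.

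Our working explanation is that S657G increases triglyceride synthesis, with secretion rising in step. Next, we would repeat the result in independent transfections, confirm it with labelled oleate and triglyceride mass, and measure transcripts such as SREBF1, GPAM, DGAT1 and DGAT2 to locate the affected step.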